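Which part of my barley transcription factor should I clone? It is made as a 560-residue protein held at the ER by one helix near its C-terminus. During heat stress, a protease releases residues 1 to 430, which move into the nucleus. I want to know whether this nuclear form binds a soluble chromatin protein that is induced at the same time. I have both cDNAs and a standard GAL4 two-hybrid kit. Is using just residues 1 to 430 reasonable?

Most people would clone the soluble part and run an ordinary two-hybrid test, and that is the right choice here.

Trimming causes trouble when the question concerns tail-anchored proteins that meet while still in the membrane. Their anchor regions may make the contact or position the partners, so deletion can wipe out a real signal. In that situation, full-length proteins with N-terminal GAL4 fusions should be the primary constructs, with deletions tested beside them.

Your protein, however, has already left its helix behind when it enters the nucleus, and the proposed partner is soluble. Residues 1 to 430 are the natural molecule you are asking about, so an anchor cannot be part of this interaction. Go ahead as follows.

1. Amplify codons 1 to 430 and add a stop codon. Amplify the whole coding sequence of the chromatin protein.
2. Clone each in frame after the GAL4 DNA-binding domain and after the activation domain, and sequence the four plasmids.
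3. Test each bait with empty prey vector. Transcription factors often activate the reporters by themselves. If yours does, rely on the orientation in which it is the prey.
4. Co-transform the test pairs and select for both plasmids. Include each prey with empty bait vector, an unrelated soluble protein, and the kit's positive control.
5. Spot equal dilutions of several independent transformants on medium that selects only for the plasmids, on medium also lacking histidine, and on medium also lacking adenine. Score after three to five days at 30 °C.
6. Check expression of the fusions by western blot, especially if nothing grows.

Growth of the test pair with negative controls blank supports binding, while no growth leaves the question open. Confirm a positive by co-immunoprecipitation from nuclear extracts of heat-treated barley, checking that the recovered band has the size of the released form.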